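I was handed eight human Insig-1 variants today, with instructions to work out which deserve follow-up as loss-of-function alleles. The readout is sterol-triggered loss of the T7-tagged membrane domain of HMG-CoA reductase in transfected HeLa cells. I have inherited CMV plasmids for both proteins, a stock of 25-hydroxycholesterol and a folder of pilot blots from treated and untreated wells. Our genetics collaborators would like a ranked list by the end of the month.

The usual approach would be to fix the reductase plasmid at a dose giving a strong band and vary Insig-1, but that could make working and defective variants look alike. Insig-1 only delivers reductase to the cell's ubiquitination and extraction machinery. If CMV-driven reductase swamps that machinery, much of it will survive however good the variant is. I need to settle the substrate level before ranking anything.

First, I will put the reductase under SFFV U3 and check that this really gives less protein in our cells. The Insig-1 plasmids can stay as they are. Simply using less CMV plasmid might help, but individual cells could still be overloaded.

Second, I will try 50 to 500 ng of substrate plasmid per well in six-well plates, with total DNA fixed, and take the lowest amount I can measure dependably.

Third comes the wild-type Insig-1 titration. I want a clear sterol response with the untreated band preserved. Too much effector could also conceal a partial defect.

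Fourth, I need an unrelated T7-tagged protein in the same vector. My score will be (reductase treated / reductase untreated) divided by (control treated / control untreated).

Fifth, I will measure that score at neighboring substrate doses. If it drops with less reductase, I am still masking degradation and must go down until it flattens. Wild-type Insig-1 with this known sensitive substrate goes in every run, and I will check that each variant is expressed.

Sixth, I will confirm the apparent defects with a chase. Variants leaving the most reductase then head the list.

I should remember that the promoter advice rests on qualitative evidence from a different protein pair, with saturation only inferred. If the inherited plasmid passes my fifth step, I can use it. Either way, I will save it for binding experiments.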